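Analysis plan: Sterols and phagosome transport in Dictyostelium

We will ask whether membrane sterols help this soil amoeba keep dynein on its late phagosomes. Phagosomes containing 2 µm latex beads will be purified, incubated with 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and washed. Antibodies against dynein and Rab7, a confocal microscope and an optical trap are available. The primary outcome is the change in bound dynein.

The natural first analysis would divide each dynein band by its Rab7 band. Relative to control, however, that quotient is dynein retention divided by Rab7 retention. On macrophage late phagosomes, cholesterol extraction removes around half the Rab7 and flotillin while dynein remains in a less clustered state. The quotient then approaches two although no motor has arrived. Reports from different laboratories are mixed, and amoebae have different sterols, so retention must be established in this material.

1. **We will compare equal numbers of organelles.** This choice matters most. We will read optical density at 600 nm, convert it with a bead standard curve and load equal bead counts. A dilution series will establish each antibody's linear range.

2. **We will report each protein separately.** Retention will be the treated signal divided by the untreated signal at each dose. No protein will serve as a reference unless it proves stable. Filipin staining will confirm sterol removal.

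3. **We will quantify distribution.** A blinded analyst will trace dynein immunofluorescence around at least 20 phagosomes per condition. Each trace's mean estimates amount and should agree with the blot. Its standard deviation estimates patchiness. A fall in the latter alone will suggest dispersal, subject to the diffraction limit.

4. **We will assess transport independently.** Movement can decline with no motor loss, so it cannot stand in for amount. We will record motile fraction, velocity and time above half-maximal load at matched stall forces. Fewer movers and shorter stalls at normal speed will indicate impaired cooperation. Motor-coated beads treated alongside will test for direct inhibition.

5. **We will test the cause.** If cyclodextrin both scatters dynein and removes Rab7, either could explain a defect. We will therefore try purified lipophosphoglycan, interpreting its effect only after verifying that clusters disperse while sterol, Rab7 and dynein remain.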